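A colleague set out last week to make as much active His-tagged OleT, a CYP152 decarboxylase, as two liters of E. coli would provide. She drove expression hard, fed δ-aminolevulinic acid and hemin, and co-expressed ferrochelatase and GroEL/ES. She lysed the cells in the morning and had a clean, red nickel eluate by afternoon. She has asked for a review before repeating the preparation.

Red color shows only that some molecules carry heme. Even with her supplements, perhaps half carry none. Next time, she should measure total protein in the clarified lysate, add 0.02 mg hemin per mg, and wait 16 hours before centrifuging, running the nickel column and desalting. Much of the apoprotein fills during that pause, which should bring occupancy near three quarters and holoenzyme yield up about 1.5-fold. The gain is not established for every CYP152, so she should check heme per enzyme and total activity against a portion purified directly.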